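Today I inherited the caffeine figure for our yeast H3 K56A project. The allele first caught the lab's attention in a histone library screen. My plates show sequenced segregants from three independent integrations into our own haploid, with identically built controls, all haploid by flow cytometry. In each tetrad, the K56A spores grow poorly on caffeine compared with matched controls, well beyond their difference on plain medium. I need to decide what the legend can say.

I would hesitate if these plates showed the library stock itself. Such stocks can turn diploid or pick up other mutations unnoticed, and their phenotypes sometimes change when the allele is remade. Here, though, the library only supplied the idea. The cells on my plates come from independent integrations in a verified haploid, and the sensitivity travels with the allele. Another reconstruction would add nothing. I'll assemble the figure as usual, put the untreated plate beside the caffeine plate, and write that K56A causes caffeine sensitivity in our background.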